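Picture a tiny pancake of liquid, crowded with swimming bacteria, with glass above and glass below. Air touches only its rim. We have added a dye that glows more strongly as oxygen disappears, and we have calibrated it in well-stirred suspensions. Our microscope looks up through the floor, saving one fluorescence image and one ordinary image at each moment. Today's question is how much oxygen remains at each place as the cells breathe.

You will be tempted to feed every pixel into the calibration. But think about what E. coli does when the middle runs out of oxygen. It stops swimming, and it sinks. Now we are looking through a blanket of cells, less light reaches us, and our calibration announces oxygen exactly where there is none. Stirred standards never had that blanket.

So let the ordinary image tell you where the dense core lies. Zoom in and make sure those cells are still. Cover that patch, write "inferred anoxic" on it, and do this again for every frame, because the patch changes.

Outside it, swimming keeps cells mixed, and we can calculate. Subtract background, average in rings, and divide by the brightness in air. Call that F, and call its oxygen-free value F₀. For linear quenching, the fraction of saturation is (F₀/F − 1)/(F₀ − 1). Be wary of the crowded rim, and look for a fall to zero beside your patch.

Why write "inferred"? Because a direct measurement there needs a readout such as fluorescence lifetime.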